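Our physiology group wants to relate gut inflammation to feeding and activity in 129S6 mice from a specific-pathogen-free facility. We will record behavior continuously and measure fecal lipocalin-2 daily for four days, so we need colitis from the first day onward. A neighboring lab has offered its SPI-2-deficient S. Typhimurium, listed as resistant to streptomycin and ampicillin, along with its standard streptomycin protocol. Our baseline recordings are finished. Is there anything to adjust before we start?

Yes, I would change the antibiotic. Following streptomycin, this kind of mutant can reach high numbers while the gut stays almost uninflamed on day one, and inflammation may still be modest on day four. Functional SPI-1 does not guarantee otherwise. Much of your recording could therefore miss the condition you want to study.

Ampicillin reshapes the microbiota differently and brings on colitis more dependably. Verify the listed resistance, as drug remaining in the intestine could hold back a sensitive strain. Then give each mouse a single oral gavage containing 20 mg ampicillin sodium salt in 50 µL sterile water. The oral inoculum of 5 × 10^7 CFU follows 24 hours later. Your uninfected controls need the same pretreatment.

This has been examined in few colonies, so run a small pilot through all four days. Lipocalin-2 should be minimal just before inoculation and clearly exceed 200 ng/g the next day, when feces should hold about 10^9 CFU/g. Confirm colitis in cecal sections before attributing behavioral changes to it.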